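A quick look at a fly gut carrying the standard reporter of Notch signalling suggests that its stem cells have no Notch activity. Their neighbours are bright, while they are blank. In fact they signal weakly, as a more sensitive reporter reveals.

A similar mistake is possible when selecting binding peptides displayed on phage. A clone can dominate the selection, fail direct binding assays, and still be the best one to improve. Its many peptide copies probably allow selection to capture binding too feeble for those assays. Both readouts turn "little" into "none".

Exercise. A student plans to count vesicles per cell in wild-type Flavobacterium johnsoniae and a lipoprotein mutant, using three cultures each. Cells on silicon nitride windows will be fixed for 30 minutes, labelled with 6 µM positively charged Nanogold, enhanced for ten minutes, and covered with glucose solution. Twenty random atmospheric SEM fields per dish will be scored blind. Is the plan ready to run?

Solution. The smallest objects in the dish are to be counted with a label that suits the largest. Wherever a method has sensitivity enough only for strong signals, faint ones are scored as missing. The bacteria here resemble the bright gut cells and tight binders, while vesicles resemble the stem cells and weak binders, although the chemistry is unrelated. Counts will run low, and a real strain difference may vanish.

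The plan therefore needs another stage. Gold alone leaves vesicles poorly visible, probably because so small a surface holds little metal, and must be followed by a modified NCMIR membrane stain. Use a fume hood and wash after each reagent. Give 20 minutes in 2% osmium tetroxide with 1.5% ferricyanide, 20 in filtered 1% thiocarbohydrazide, 30 in 2% osmium, a night in 2% uranyl acetate at 4 °C, and two minutes in 0.4% lead citrate. Stain a medium-only dish too, so that precipitates aren't counted as vesicles.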